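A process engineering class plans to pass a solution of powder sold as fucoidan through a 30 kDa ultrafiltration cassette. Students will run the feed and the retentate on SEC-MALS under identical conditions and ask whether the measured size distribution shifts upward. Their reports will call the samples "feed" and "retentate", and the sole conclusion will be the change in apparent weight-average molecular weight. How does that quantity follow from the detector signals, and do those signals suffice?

The column spreads the sample into slices. For each slice, the refractive index detector gives a concentration, c. In dilute solution, the excess scattering extrapolated to zero angle is R = KcM, where K contains the optical constants and the squared refractive index increment. Hence M = R/(Kc). Weighting the slices by mass gives Mw = Σ(cM)/Σc.

No term in this derivation identifies a sugar or a sulfate group. That omission matters when someone takes Mw as proof of a label, since a powder sold as fucoidan can read near 10 kDa with mannitol as its only detectable sugar. Calling a sample fucoidan therefore takes fucose and sulfate measurements.

These students, however, will claim only a change in apparent size between two streams. That is exactly what the equations deliver, and a sugar profile would leave the comparison as it stands.

They should therefore use the same eluent, refractive index increment and integration rules for both samples, run replicate injections, overlay the distributions, and report the ratio of retentate Mw to feed Mw from SEC-MALS alone.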